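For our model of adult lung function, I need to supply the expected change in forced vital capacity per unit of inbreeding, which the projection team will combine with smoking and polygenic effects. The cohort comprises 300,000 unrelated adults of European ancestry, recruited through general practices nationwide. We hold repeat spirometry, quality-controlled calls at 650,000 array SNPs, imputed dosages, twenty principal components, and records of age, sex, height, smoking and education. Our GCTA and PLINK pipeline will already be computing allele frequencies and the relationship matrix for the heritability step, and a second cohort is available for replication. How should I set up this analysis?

Precision depends on how much inbreeding varies here. Removing relatives doesn't remove people whose parents were related, so I might expect a standard deviation in F of around 0.005. With 300,000 people, that gives a standard error near 0.4 phenotypic standard deviations per unit F. If the true slope is around minus three or four, which is only a guess, I have ample power. Spirometry noise is small beside the differences between people, especially after averaging repeats.

The relationship matrix diagonal is tempting because it comes free, but it depends on allele frequencies and responds to ancestry as well as parental relatedness. Runs of homozygosity give the projection team a fraction of the genome they can interpret directly. At roughly one SNP per 5 kb, a 1.5 Mb run contains about 300 markers, so the array is dense enough and dosages add nothing.

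Social confounding remains possible, since the offspring of cousins carry much of the information. Principal components, smoking and education should absorb a good part of it, though replication could share whatever remains. Overlap with an additive polygenic score should be slight, because inbreeding changes homozygosity without changing expected allele counts.

Height is the covariate large enough to change my answer. If inbreeding lowers it by around three standard deviations per unit F, and it correlates with FVC at about 0.5 within sex, that pathway contributes 1.5 standard deviations, perhaps 40% of the slope. Adjusting for it by habit risks dropping that share from a model that adds back only smoking and polygenic effects.

I'll call autosomal runs of at least 1.5 Mb in PLINK and regress mean FVC in litres on the genome fraction they cover, with age, age squared, sex, smoking, education and the twenty components, using robust standard errors and repeating this in the second cohort. Height stays out, and the coefficient goes to the team labelled as including the effect through stature.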